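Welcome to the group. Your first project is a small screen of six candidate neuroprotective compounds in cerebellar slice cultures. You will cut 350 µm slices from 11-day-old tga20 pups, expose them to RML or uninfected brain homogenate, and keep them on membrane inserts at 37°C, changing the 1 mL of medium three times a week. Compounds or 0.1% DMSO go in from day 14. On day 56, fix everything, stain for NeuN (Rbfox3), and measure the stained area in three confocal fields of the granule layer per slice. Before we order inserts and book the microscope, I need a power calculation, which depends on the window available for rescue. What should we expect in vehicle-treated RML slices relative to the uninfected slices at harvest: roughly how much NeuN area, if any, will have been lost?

My first question is whether eight weeks is long enough, since RML takes about five months to kill a wild-type mouse. But tga20 tissue overexpresses PrP severalfold, and these mice succumb in roughly two months after intracerebral inoculation. A granule neuron in a slice meets the inoculum directly, with no need for spread from an injection site, and carries abundant PrP to support both replication and toxicity. I would expect prions to accumulate over the first few weeks and neurons to start dying around weeks five to six, putting day 56 well into degeneration.

Could the relevant cells be spared? The tga20 transgene is poorly expressed in Purkinje cells, but those are normally NeuN negative anyway. The signal comes overwhelmingly from granule cells, which do express it. Could feeding wash the infection away? Changing the medium beneath the insert removes some released material, but replication and spread occur within the tissue. DMSO at 0.1% is also too dilute for me to expect meaningful protection.

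Next I wonder whether the controls will deteriorate enough to close the window. Cutting severs mossy fiber inputs and kills some neurons early, and the slices will thin. Still, cerebellum from pups of this age can retain a dense granule layer for many weeks on inserts at 37°C, and the uninfected homogenate controls share those stresses. I see no reason to predict their collapse.

Finally, stained area is not a cell count. Overlapping nuclei can hide mild loss, while sick neurons can lose NeuN before dying. That blurs the exact percentage, but should not conceal extensive degeneration. Choosing fields by surviving NeuN could understate it, so I would fix their positions by anatomy, blind to treatment.

I therefore expect vehicle-treated RML slices to lose roughly 70% of their NeuN area relative to uninfected slices, with a plausible range of 50 to 85%. I am confident of a large loss and less sure of its size, which is a judgment and not a measurement. I would power the screen on the conservative end, a 50% loss.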